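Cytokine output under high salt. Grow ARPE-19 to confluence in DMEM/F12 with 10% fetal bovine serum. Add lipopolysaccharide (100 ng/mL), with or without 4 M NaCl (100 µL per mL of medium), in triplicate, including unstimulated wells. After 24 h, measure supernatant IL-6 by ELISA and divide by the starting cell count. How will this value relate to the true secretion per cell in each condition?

Dividing by the starting count assumes that the cells stay alive and similar in number for 24 h, so the salt dose needs checking. Adding 100 µL of 4 M NaCl to 1 mL contributes about 360 mM, taking total NaCl to roughly 470 mM and osmolality to around three times normal. A step this large and abrupt will shrink the cells severely, suppress protein synthesis and probably kill most of them within the day. Only the salted wells suffer this loss, so it does not cancel, and salted wells without lipopolysaccharide cannot correct for it. Any IL-6 leaking from dying cells will further blur the meaning of the reading.

A usable comparison needs a gentler addition, roughly 20 to 80 mM, with matched volumes, final viable counts and a death measure such as LDH release.

As written, the value should approximate true secretion per cell without added salt. With salt, it will probably greatly underestimate secretion per living cell, and a fall would mainly reflect toxicity, so it cannot be read as regulation of IL-6.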